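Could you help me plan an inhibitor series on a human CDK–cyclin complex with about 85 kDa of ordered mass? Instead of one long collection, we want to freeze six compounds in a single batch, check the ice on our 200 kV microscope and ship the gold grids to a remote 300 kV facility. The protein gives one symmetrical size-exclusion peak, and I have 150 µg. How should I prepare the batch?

Settle particle orientation with one compound before freezing all six. Small CDK–cyclin complexes can nearly all face one way, probably by sticking to the air–water interface. Neither your peak nor good ice excludes this, and all six maps could smear. Facility tilting would recover only some missing views, while detergent often demands several times more protein.

Order a short, lysine-rich cryo-EM additive peptide, preferably the 21-residue one resembling the cyclin B1 amino terminus. Dilute the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add inhibitor and 200 µM peptide on ice, and freeze a matching sample without peptide. That control matters because experience with this additive is limited.

On your own microscope, record at least 500 movies per condition and process them through 3D refinement. Compare angular coverage and directional resolution. Freeze the series in a condition that gives broad coverage without streaking, and screen each compound likewise before shipping. When modelling inhibitors, remember that unexpected density could be peptide.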